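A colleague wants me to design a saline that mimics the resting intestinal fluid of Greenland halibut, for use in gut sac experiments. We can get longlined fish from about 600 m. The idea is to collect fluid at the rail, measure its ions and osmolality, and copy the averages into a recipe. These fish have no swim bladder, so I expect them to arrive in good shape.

Looking healthy won't guarantee resting chemistry. Blackbelly rosefish also lack swim bladders, yet straight from 400 m their anterior fluid has over three times the sodium, around half again the osmolality and less magnesium than after recovery. Whether longlined halibut do likewise is an open question, so I'll compare rail samples with fish kept at habitat temperature until values settle. I'll also test for seawater entry, the suspected cause, using a mock haul with non-absorbed tracer and resting controls. Meanwhile, I'll plan the recipe around recovered fish.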